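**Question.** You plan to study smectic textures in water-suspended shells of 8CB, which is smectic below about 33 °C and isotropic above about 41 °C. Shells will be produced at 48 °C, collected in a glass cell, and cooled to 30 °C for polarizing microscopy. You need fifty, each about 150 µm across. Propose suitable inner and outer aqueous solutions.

**Model answer.** A smectic's poor flow would ordinarily be the concern in microfluidics, but at 48 °C the material is an ordinary liquid.

This does mean that the interfaces acquire their protection in one phase and must keep it in others. As a liquid orders, it may shed stabilizer groups that it previously dissolved, leaving stretches of surface uncovered. Easy production therefore says little about later survival.

With the conventional 87–89% hydrolyzed polyvinyl alcohol (PVA), acetate groups might be shed near 41 °C. Someone looking only at 30 °C could find few shells and wrongly blame smectic layering.

That mechanism is speculative, and the risk to 8CB is inferred from short-pitch cholesteric shells. Those can persist while isotropic in 5 wt% of 80–89% PVA, yet break within seconds of ordering. Grades of 98–99+% prevent this, while suppressing most or all of the anchoring change near clearing.

For a route that begins isotropic, I would therefore start with at least 98% hydrolyzed PVA, dissolved at 90–95 °C, at 5 wt% in both solutions. I would make a small batch alongside an 88% batch, begin filming at 48 °C, and cool at about 0.3 K/min near the transitions. Counts at 48, 37 and 30 °C should locate any losses, and I would scale up the formulation that survives the whole descent.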